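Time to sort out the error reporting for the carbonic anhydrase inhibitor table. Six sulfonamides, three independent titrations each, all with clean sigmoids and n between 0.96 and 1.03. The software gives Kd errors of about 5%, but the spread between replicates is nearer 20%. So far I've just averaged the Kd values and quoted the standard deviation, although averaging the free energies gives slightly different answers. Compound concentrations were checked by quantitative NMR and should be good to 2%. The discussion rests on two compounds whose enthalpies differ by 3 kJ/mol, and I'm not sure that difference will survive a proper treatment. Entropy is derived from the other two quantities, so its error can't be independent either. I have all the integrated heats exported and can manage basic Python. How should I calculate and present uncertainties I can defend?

Base your uncertainties on the replicates. The software's 5% only describes scatter within one fit, and 20% between runs is normal.

1. Average ln Kd and report the geometric mean, which agrees exactly with averaging ΔG.
2. Calculate ΔG, ΔH and TΔS for each titration, then take each mean and SD. This handles the correlated entropy error automatically.
3. Calculate 95% intervals as the mean ± 4.30 × SD/√3, back-transforming for Kd. Your spread gives a factor of about 1.6 either way.
4. Compare the two enthalpies using scipy.stats.ttest_ind with equal_var=False. With triplicates, 3 kJ/mol needs SDs below about 1.3 kJ/mol.
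5. Add concentration uncertainty in quadrature to the standard error of the difference, since replicates sharing a stock cannot reveal it. With compound in the syringe and ΔH near −50 kJ/mol, 2% contributes 1 kJ/mol each, or 1.4 to the difference, making your result marginal at best.

Tabulate Kd with its interval and the energies as mean ± SD, stating the replicate count and concentration uncertainty in a footnote. You don't need to refit the heats.

If the interval for the difference includes zero, call it unresolved, or run five or six titrations of each compound, alternating them with one protein batch and independently prepared and quantified stocks.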